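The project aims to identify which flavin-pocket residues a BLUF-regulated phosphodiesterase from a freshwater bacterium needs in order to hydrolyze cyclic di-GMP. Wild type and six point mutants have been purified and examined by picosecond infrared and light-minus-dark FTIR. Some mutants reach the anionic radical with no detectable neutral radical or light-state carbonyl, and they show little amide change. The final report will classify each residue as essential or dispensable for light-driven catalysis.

Classification will rest on hydrolysis rates measured for every mutant, whatever its spectra show. Apparently stalled proteins can retain near-normal efficiency. Pulsed infrared may miss a low yield that fills a seconds-long signaling state under steady light, while difference FTIR omits any population that is active beforehand. Their agreement therefore cannot confirm inactivity.

For the primary analysis, we will incubate each protein across a substrate series under continuous blue light and in darkness, quench timed samples and quantify product by HPLC. Initial rates will be fitted to v = kcat[E][S]/(KM + [S]). We will report kcat, KM and kcat/KM together, because a lower KM can offset slower turnover. Absolute dark rates will be compared with wild type, since pre-activation also reduces fold stimulation. A residue will be called essential only if its mutant shows no light-driven turnover.

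As a secondary measure, we will look for a flavin red shift of even a few nanometers during sustained illumination. Support for this indicator is slight and comes from a different enzyme, so we will check it against our own rates.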